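## ADH2 can stay weak after glucose runs out

When you need a promoter to switch on late in a batch culture, a screen on the late-phase carbon source can mislead you. In Saccharomyces cerevisiae CEN.PK in minimal medium, ADH2 drives strong GFP expression on fresh ethanol. Yet it stays weak, roughly 30-fold lower, when cells consume their own ethanol after exhausting glucose (the diauxic shift). Choosing it for its strength on ethanol would leave that batch with little expression.

## The cause is unknown

Conditions in the spent medium are a possible reason, as post-shift cells switch ADH2 on rapidly in fresh ethanol medium. That reason is not established, since the two kinds of culture also differ in cell density, growth phase, preculture, buffer and vessel.

## Use SSA1 or HXT7, and follow the batch

For stronger inducer-free expression after the shift, use SSA1 or HXT7 rather than ADH2. Both rise while ADH2 stays low in shake flasks at 30°C, in yeast nitrogen base without amino acids, with 20 g/L glucose and 100 mM MES at pH 6.0. From a starting OD600 of 0.2, SSA1-driven GFP peaks near 48 hours, but expect some expression during growth on glucose. HXT7-driven GFP peaks near 24 hours at a modest level. An earlier peak need not mean more protein, so test both for a one-day batch.

Choose from a time course in your production medium, measuring glucose and ethanol to locate the shift.

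To settle whether the gap holds in your system, grow ADH2-GFP on 20 g/L glucose and on 2% v/v ethanol side by side, with the same vessels and base medium. Include SSA1-GFP and GFP-free controls. Read the ethanol cultures at mid-log and the glucose cultures at 24 and 48 hours, confirming that glucose is gone. High ADH2 expression only on supplied ethanol confirms the gap, but not its cause. If ADH2 is low in both, suspect the construct, buffer or medium.

## Where ADH2 still works

ADH2 stays off on glucose and is a strong choice for growth in fresh ethanol medium. It can also switch on fully in rich medium containing yeast extract and peptone. Don't assume that its weakness carries over to other strains, amino-acid-supplemented media or fed-batch cultures, or that GFP rankings carry over to product titre.

## Choosing for your harvest

Keep ADH2 if it is strong after the shift in your own medium, or if staying off on glucose matters more than strength. Otherwise, start with SSA1 for a two-day minimal-medium batch without inducer, and confirm with your real gene.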